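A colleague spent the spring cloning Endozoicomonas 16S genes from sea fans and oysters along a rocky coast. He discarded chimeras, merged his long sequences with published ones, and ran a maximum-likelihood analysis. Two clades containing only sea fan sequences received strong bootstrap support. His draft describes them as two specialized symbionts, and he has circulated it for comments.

Putting every clean sequence into one tree is customary, but Endozoicomonas can carry divergent 16S paralogs, so his two clades could be two genes from one symbiont. He should find the positions that consistently distinguish copies within complete genomes, classify his own and the published sequences by them, and rebuild the alignment for each type alone. A single tree also overstates resolution, because well over half the splits can change with the inference method. The revised draft should claim specificity only for clades retained in a strict consensus of likelihood, parsimony, and Bayesian trees.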